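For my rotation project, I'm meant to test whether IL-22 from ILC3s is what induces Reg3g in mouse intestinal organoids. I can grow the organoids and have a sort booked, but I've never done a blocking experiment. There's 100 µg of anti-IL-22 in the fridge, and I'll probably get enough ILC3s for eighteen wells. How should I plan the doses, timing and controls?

I'd use one generous dose, 10 µg/mL, and spend most of the wells on controls. First check that your antibody neutralizes mouse IL-22 and is azide-free and low in endotoxin. At 200 µL per well in a 96-well plate, you need only 2 µg per well, so you have plenty.

Before the sort, give organoids 0.1, 1 and 10 ng/mL recombinant IL-22 for 24 hours, with and without antibody, in duplicate. This checks both the block and your Reg3g qPCR for about 12 µg.

Split the eighteen ILC3 wells into six triplicates. Leave one unstimulated, and give the other five 10 to 20 ng/mL IL-23 plus, respectively, no antibody, anti-IL-22 at 10 µg/mL, a backup dose of 30 µg/mL, and matched isotype at each dose. The backup matters because cytokine delivered by adjacent cells can be harder to block than recombinant protein. Add organoid-only wells with medium, IL-23, IL-22, and IL-22 plus antibody, which cost no ILC3s. Altogether, you'll use under half your stock.

Split the organoids two or three days ahead. On sort day, aim for roughly 50 organoids and 2,000 to 5,000 ILC3s per well, collecting the cells into cold complete medium. Put antibody in both the Matrigel mix and the medium from the start, since fresh ILC3s may already be secreting. Include 10 to 20 ng/mL IL-7 throughout, add IL-23 after an hour, and harvest at 24 hours. If the yield is low, drop the lower isotype and no-antibody groups first.

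Normalize Reg3g to a housekeeping gene and check it against Epcam, since ILC3s contribute RNA too. Save supernatants to confirm IL-22 secretion in the unblocked wells.

A fall toward the organoid-only baseline with anti-IL-22, but not isotype, supports your hypothesis, and you should repeat it over three independent sorts. If the block is only partial, Il22-deficient ILC3s or Il22ra1-deficient organoids will distinguish incomplete neutralization from a second signal.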